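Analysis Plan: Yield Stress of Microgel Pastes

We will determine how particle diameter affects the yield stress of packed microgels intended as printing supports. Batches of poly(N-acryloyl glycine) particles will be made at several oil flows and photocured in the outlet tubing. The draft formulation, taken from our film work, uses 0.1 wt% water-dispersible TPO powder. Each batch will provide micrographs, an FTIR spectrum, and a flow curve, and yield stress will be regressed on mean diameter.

An immediate regression could credit mean diameter with effects caused by size spread. The powder is largely surfactant, and 0.1 wt% can trigger jetting, giving mixed sizes that pack differently. We will therefore adopt the lowest loading that gels reliably, beginning at 0.001 wt%, and obtain the cure through 25 wt% monomer and roughly 20 minutes of in-line UV. Because the tolerable loading is uncertain, batches will enter the regression only with FTIR-confirmed cure and a diameter coefficient of variation below 10%. Undercured batches will first be remade with longer illumination.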